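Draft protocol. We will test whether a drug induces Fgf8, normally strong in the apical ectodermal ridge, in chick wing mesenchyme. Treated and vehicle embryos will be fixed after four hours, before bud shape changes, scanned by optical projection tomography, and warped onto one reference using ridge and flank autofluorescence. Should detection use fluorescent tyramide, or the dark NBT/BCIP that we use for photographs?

Comments. Deformed buds would be the obvious concern, but fixation precedes any change of shape.

The difficulty is that you seek signal within one compartment while a rich source rests on its surface. Position alone tends to overcount what belongs inside. In membrane simulations, unbound calcium ions can lie at the same depth as bound ones, so depth cannot establish binding.

Here the outside source is the ridge. Dark precipitate masks its autofluorescence, and its signal then maps into the mesenchyme rather than away from it, probably because landmarks and resolution are both inadequate. That could mimic induction, or conceal a real response. Tyramide can reduce the spread, although the evidence is only qualitative, and warped maps still cannot reliably separate the layers.

1. Use a peroxidase-linked antibody and tyramide in both groups, omitting glutaraldehyde.
2. Map at least four embryos per group.
3. Treat mesenchymal signal about as deep as that in vehicle controls as unresolved.
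4. Claim induction only if sections show transcript beneath the ridge.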